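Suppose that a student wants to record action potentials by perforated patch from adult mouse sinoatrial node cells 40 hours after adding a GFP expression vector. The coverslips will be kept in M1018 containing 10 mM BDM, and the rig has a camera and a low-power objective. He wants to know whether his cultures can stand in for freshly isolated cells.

**1. Most people would first find a handsome spindle-shaped cell and patch it. What does that miss?**

It misses the condition of the other cells. In this medium, they shorten and become round by 40 hours, while a few keep their fresh appearance. One good recording cannot vouch for the coverslip.

**2. How should he judge the culture?**

He should capture random, wide views at 0 and 40 hours and compute 100 × elongated cells / all cells, round ones included. Midline lengths will reveal shortening, and cells per field will reveal detachment. BDM's performance varies from lab to lab, so he should score three isolations, each shared among BDM, no drug and 20 µM (S)-nitro-blebbistatin.

**3. Which cultures should he record from?**

BDM cultures are acceptable if they hold up well, are no worse than the others and prove functional. (S)-nitro-blebbistatin preserves length and shape, and after washout, firing rate, diastolic potential and action potential amplitude resemble those of fresh cells. If it wins, or no comparison is possible, he should use it and rinse it away before patching.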